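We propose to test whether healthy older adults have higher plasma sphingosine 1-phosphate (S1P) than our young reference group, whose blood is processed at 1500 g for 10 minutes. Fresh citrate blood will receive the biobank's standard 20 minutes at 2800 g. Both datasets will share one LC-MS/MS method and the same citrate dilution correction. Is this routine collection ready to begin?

Review: Dilution by anticoagulant would be the customary query, but both groups are corrected alike.

However, the plan assumes that a more intense step can do no harm, whereas excess often damages the material being processed. In bacterial mating, too many donors can kill recipients through repeated contact, leaving fewer edited cells. Here the stressed bystanders would be red cells, which may shed S1P when packed hard. A handling difference could be published as ageing.

The plan needs revising. Spins of 2000 g or more for 20 minutes can leave citrate plasma slightly richer in S1P than moderate spins that remove platelets. The evidence across laboratories is inconsistent, so compare both protocols on split blood, with platelet counts, before assuming a direction. Preferably collect at 1500 g for 10 minutes. If the biobank cannot change, scale the reference mean by the geometric mean of your measured biobank-to-reference ratios.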